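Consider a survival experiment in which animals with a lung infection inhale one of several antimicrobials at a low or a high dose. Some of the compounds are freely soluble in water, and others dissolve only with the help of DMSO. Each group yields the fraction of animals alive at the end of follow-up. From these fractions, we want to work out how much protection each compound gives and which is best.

The customary design puts everything in 10% DMSO and subtracts one sham, but this removes only what the solvent does by itself. To see why, write expected survival at dose d as follows:

- A water sham gives b.
- A drug in water gives b + t(d).
- A DMSO sham gives b + v.
- A drug in DMSO gives b + v + t(d) + i(d).

Here b is baseline survival, t is the drug's benefit, v is the solvent's own effect, and i is their interaction. Subtracting the DMSO sham leaves t(d) + i(d). If i falls with dose faster than t rises, the dose response reverses. For soluble silver complexes, i appears capable of cancelling most or all of t at high doses.

The design follows from these expressions. To obtain t(d), give soluble compounds in sterile water at every dose. Dissolve the others in DMSO and dilute to the lowest common percentage that keeps their highest doses dissolved. To obtain b and v, run concurrent infected shams for both vehicles, with about 1 mM phosphate buffer if they need ions to nebulize.

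To isolate i(d), also give the soluble compounds in the DMSO vehicle. These bridging arms supply the last quantity needed:

i(d) = (drug in DMSO − DMSO sham) − (drug in water − water sham).

Since i(low) does not determine i(high), bridge both doses, or the high one if you must choose. Estimate each with a confidence interval, compare the shams, and test a dose-by-vehicle term in a survival model. Matching shams speak only to v, and small groups can easily miss i.

If an interaction appears, rank within vehicles and regard other contrasts as contrasts between formulations. A reversed response in DMSO calls for airway cytotoxicity testing and perhaps reformulation before rejection.

Evidence on i is sparse, so measure it in your own system. A single vehicle is justified once i is shown to be negligible.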